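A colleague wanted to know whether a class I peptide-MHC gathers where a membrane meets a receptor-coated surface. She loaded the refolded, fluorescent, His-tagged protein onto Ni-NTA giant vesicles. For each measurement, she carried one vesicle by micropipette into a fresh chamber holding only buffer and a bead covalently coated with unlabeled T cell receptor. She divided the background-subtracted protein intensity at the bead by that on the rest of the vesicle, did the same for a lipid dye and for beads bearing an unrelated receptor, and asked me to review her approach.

Her approach is sound. Refolded, labeled class I peptide-MHC can bind itself when two membranes carrying it touch, making a bright patch without any receptor. Where that can happen, the patch needs its own baseline. Here each chamber holds one vesicle, and the bead carries only receptor, so there is no second ligand-coated membrane. She should keep her ratio of contact intensity to free-membrane intensity and compare the two kinds of bead as planned. Enrichment confined to the matching receptor, with the lipid ratio near 1, indicates receptor binding.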